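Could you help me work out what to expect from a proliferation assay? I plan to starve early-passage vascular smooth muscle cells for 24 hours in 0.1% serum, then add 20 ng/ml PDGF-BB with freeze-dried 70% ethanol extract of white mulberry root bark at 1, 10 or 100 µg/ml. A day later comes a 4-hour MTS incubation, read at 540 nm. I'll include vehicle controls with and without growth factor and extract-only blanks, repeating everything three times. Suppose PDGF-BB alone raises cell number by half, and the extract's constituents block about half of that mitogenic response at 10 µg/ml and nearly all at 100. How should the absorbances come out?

Let's start with what makes the colour. MTS becomes a soluble formazan when it receives reducing equivalents from living cells, so we are measuring cell number multiplied by reducing activity per cell. Reading at 540 nm is off the peak near 490 nm, which costs sensitivity but preserves the ratios.

What else could give us colour? Mulberry root bark contains phenolics that can absorb some light and reduce tetrazolium directly, potentially hiding inhibition. Our extract-only blanks measure both contributions, provided they contain the same medium and MTS and go through the same incubations at each dose. Cells could alter the extract somewhat, but the leftover error would need to approach a quarter of the unstimulated signal to erase the effect at 10 µg/ml. That seems unlikely after matched subtraction.

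Could we instead lose colour by poisoning the cells? The bark's prenylated flavonoids can be cytotoxic, though they make up only part of a crude extract, so this is mainly a question at 100 µg/ml. If the extract did nothing, all corrected readings would stay at the PDGF level. If it mainly killed cells, we would expect rounding, detachment and probably readings below the starved control. Mimicking complete blockade would require losing about a third of the stimulated signal. A quick viability stain at the top dose would check that, but we have no particular reason to add such killing to the mitogenic block you have supposed.

So, setting the blank-corrected vehicle control without PDGF to 1.0, we expect roughly 1.5 with PDGF alone, 1.4 to 1.5 at 1 µg/ml, 1.25 at 10 µg/ml and 1.0 to 1.05 at 100 µg/ml. If our baseline absorbance were 0.40, those would be about 0.60, 0.58, 0.50 and 0.41. The absorbances should fall dose-dependently towards the unstimulated baseline, with nearly complete inhibition appearing as a drop of about one third from PDGF alone.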